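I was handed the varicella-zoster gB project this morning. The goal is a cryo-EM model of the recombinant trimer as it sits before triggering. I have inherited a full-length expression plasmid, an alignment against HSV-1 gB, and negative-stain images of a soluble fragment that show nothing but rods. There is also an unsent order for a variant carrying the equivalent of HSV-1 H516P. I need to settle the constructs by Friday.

What would that proline select? In HSV-1, the central helix is straight in closed gB, kinked in primed gB and straight in postfusion gB. Breaking it probably hurts the state I want along with the state I fear, and H516P ends up primed. I could lose all the rods and still solve the wrong structure. I will hold that order.

The rods don't show that intact protein will collapse, either. A soluble fragment lacks the membrane-associated restraints on the fusion loops. Gently extracted full-length HSV-1 gB is roughly 80% closed, and its tethering helix appears conserved in human alphaherpesviruses. That justifies trying wild type here, though I can't assume the same fraction.

First, I will clone the whole mature protein behind a signal peptide and an N-terminal affinity tag. I must keep the membrane-proximal region and whatever aligns with the HSV-1 tether at about 90–105.

Second, I will express it in human suspension cells and extract with DDM/CHS at pH 8. I should watch for aggregates, since postfusion trimers lost there would flatter my counts.

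Third, I will subclassify everything that looks prefusion in 3D and tally the states. Tight, straight helices and a sealed apex mean closed. A crack seen from above, bent tips and a poorly ordered tether mean primed.

Fourth, if I need uniformity, I will cross-link residues that touch when closed and part on priming. My template is HSV-1 S392C/A527C, with no proline, checked against my own map. The Q532 equivalent is out, because it lies in the direction the loop slides.

Finally, I will compare each mutant's structure with wild type, virion-derived if available. Antibody binding may not separate the states, and even a sensible packing change can abolish closure. For detail near the cross-link, I will trust wild type.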